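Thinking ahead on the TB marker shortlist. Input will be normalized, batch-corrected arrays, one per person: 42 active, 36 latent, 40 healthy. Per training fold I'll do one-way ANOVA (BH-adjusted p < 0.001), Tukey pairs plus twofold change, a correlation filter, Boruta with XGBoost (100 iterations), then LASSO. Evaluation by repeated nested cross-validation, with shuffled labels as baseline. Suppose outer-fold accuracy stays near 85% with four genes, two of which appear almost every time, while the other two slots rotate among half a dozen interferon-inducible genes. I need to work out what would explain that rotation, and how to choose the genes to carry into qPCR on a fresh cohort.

Interferon-inducible genes tend to rise together in active TB and so carry largely the same information. The correlation filter and LASSO both retain a few representatives of such a group, and small changes in the training samples decide which ones win. Steady outer-fold accuracy while the names change is what this redundancy predicts.

The strict screening cutoff could exclude useful genes or make borderline ones flicker in and out. However, with about 40 people per group, a twofold difference with a standard deviation of roughly 0.7 log2 units gives a t statistic near six, comfortably passing even in smaller training folds. The genes lost would mostly be weak or noisy qPCR candidates, so the cutoff is unlikely to explain the rotation or compromise the panel.

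Batch correction before splitting could also leak information. This should be small unless diagnosis was used in the correction or is strongly confounded with batch, and it would affect the accuracy estimate more than explain rotation within one pathway.

The likeliest reading is therefore two consistently informative genes plus a stable interferon signal with interchangeable representatives. Carry forward the two stable genes and two of the rotating ones, chosen by selection frequency, effect size, abundance and ease of specific, efficient primer design, with perhaps one spare and validated reference genes. Refit the weights on qPCR measurements in a training subset, then lock the panel and thresholds before testing the fresh cohort. The 85% describes the selection procedure, and external accuracy may be somewhat lower.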